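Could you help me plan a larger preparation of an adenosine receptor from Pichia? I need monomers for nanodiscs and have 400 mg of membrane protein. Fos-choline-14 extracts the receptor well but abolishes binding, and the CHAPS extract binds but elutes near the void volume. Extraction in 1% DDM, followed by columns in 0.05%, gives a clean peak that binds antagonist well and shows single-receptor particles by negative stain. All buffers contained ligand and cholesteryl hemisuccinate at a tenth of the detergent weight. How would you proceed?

Scale up your DDM preparation with its concentrations unchanged. Its peak is clean, binds ligand and contains particles the size of one receptor, so you already have what the nanodiscs require.

Your other two results would matter if every detergent forced you to choose between activity and monomers. In that case you could combine them, keeping Fos-choline-14 at least equal to CHAPS by weight and CHAPS near 0.1%, because CHAPS-rich blends bring oligomers back. You face no such choice, and a blend would expose a working preparation to a detergent that can inactivate it.

1. Resuspend the membranes at the protein concentration you used in the pilot. Keep the same buffer and ligand, and increase the volume so that the ratio of detergent to membrane stays constant.
2. Extract with 1% DDM and 0.1% cholesteryl hemisuccinate, with protease inhibitor, for the same time and at the same temperature as before.
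3. Centrifuge at 100,000 × g for 45 minutes and load the supernatant onto proportionally more affinity resin.
4. Wash, elute and run size exclusion in 0.05% DDM with 0.005% cholesteryl hemisuccinate. Split the sample over several runs if it would overload the column.
5. Pool the monomer fractions and repeat the negative stain, since a uniform peak that binds ligand can still consist of oligomers.
6. Remove free stabilizing ligand from an aliquot and measure saturation binding. Multiply Bmax in pmol/mg by the receptor mass in kDa and divide by one million to obtain the apparent active fraction. Compare ligand affinities with those in mammalian membranes, because yeast membranes can give much weaker values.
7. Reconstitute the pool and test G protein nucleotide exchange with agonist present, using empty discs as the control.

If the large batch behaves differently from the pilot, check column loading and handling time before reconsidering the detergent.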